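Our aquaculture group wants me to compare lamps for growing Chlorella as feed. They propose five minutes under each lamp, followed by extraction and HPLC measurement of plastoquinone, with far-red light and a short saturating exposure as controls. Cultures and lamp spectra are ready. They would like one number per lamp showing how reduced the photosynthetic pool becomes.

A quick score from zero to 100% could make different lamps look identical by treating the bright control as a maximum. In Chlamydomonas, brief saturation reduces around half of all plastoquinone, yet minutes of moderate light can reduce around two-thirds. Exchange with stores is the inferred cause. I can't assume Chlorella does the same, so I need to calibrate it and leave any overshoot visible.

I'll start from the Chlamydomonas conditions and check that extraction works for these tougher cells. That means illuminating 10–15 million cells on each glass-fiber filter and grinding them, still lit, in dry-ice-cold ethyl acetate.

My low reference will get ten minutes of far-red light above 700 nm at 50 µmol photons m⁻² s⁻¹, with a 20 µM DCMU check. My high reference will get 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, with and without 5 µM DBMIB added one minute earlier. Even perfect agreement there won't tell me the limit after five minutes.

Reducing one aliquot of each extract with 5 mM NaBH₄ gives me the total. The untreated aliquot's plastoquinol signal divided by that signal is F, the reduced fraction of total plastoquinone. This is the number the group gets first, accompanied by both references and the spectrum, intensity and exposure time, which I'll keep equal across lamps.

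Beside it I'll put 100 × (F − F_ox)/(F_red − F_ox), described as an index, since it may not reflect the thylakoid pool alone. Anything above 100% stays in. I'll carry the reference errors through because a narrow denominator magnifies them.

Should a lamp overshoot, I'll sample over time and measure total plastoquinone per cell to look for recruitment or new synthesis. Two hours in darkness, with aeration or without oxygen, will provide separate checks on my references. Fluorescence qL won't settle the matter, as it can remain near one despite substantial reduction.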